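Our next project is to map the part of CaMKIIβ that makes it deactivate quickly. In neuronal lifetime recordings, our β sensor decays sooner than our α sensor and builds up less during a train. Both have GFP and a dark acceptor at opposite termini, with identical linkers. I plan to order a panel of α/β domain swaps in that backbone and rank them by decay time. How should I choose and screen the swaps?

Ranking chimeras by decay is the standard route, but here it could map the region that makes β intolerant of your tags. Double tagging preserves α holoenzymes while apparently leaving much of β in smaller species. Because sustained activity requires phosphorylation between adjacent subunits, that alone could explain both your observations. Hold the order until you have tested the parents.

Start with size, which matters most. Express both sensors and singly tagged α and β references in separate HEK293 cultures for two days. Sonicate in buffered saline, ultracentrifuge, and inject each supernatant onto Superose 6, reading GFP with 475 nm excitation and 507 nm emission. Compare the area eluting near the matching reference with the area eluting later. Use a denaturing gel to rule out fragments.

Confirm by fluorescence correlation spectroscopy of lysates, including a truncated monomer. Fit G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)], where T is diffusion time and w and z are bead-calibrated lateral and axial radii. With two-photon excitation, D = w²/(8T). Holoenzymes should be near 10 µm²/s and the monomer near 60 µm²/s, though your controls take precedence and a single fit can hide mixed sizes. Coexpress rising amounts of untagged subunits to see whether the sensors join them.

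Next, check that disabling calmodulin binding silences each sensor and that removing the autophosphorylation site accelerates its decay. Be suspicious if β already resembles that mutant.

If assembly is defective, vary linkers, move tags or supply untagged subunits, then size and image again. The defect is known from lysate, and neurons may partly compensate, so a real isoform difference remains possible. For now, describe it as a sensor difference that assembly might explain.

If repair erases the gap, you probably have no kinetic determinant to map. If it persists, swap the kinase domain, regulatory segment, variable linker and hub individually. Size every chimera before ranking it, and calibrate any amplitudes you compare.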